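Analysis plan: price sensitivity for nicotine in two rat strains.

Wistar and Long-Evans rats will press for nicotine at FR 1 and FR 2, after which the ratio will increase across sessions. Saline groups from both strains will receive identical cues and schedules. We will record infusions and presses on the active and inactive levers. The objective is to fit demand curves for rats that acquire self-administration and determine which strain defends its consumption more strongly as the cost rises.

Curves fitted only to rats that qualify by FR 2 would describe early discriminators and could distort the strain contrast. Some rats obtain ample cheap nicotine by pressing both levers and develop a preference only at higher ratios. The demand sample will therefore be assembled as follows.

From session three, we will score rolling three-session means. Discrimination requires at least twice as many active as inactive presses. Intake must exceed the upper 95% confidence limit for same-strain saline rats in those sessions, mean + t × SD/√n, with n controls and n − 1 degrees of freedom.

Every rat with a patent catheter that passes on intake will enter escalation, whatever its lever preference. Those first reaching 2:1 over any three consecutive escalation sessions will contribute curves as late acquirers. The intake threshold will not be reapplied, because consumption falls with price. Low-intake rats and those that never discriminate will contribute no curves.

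Because evidence for this inclusion rule is limited, we will present acquisition and demand estimates both with and without late acquirers.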